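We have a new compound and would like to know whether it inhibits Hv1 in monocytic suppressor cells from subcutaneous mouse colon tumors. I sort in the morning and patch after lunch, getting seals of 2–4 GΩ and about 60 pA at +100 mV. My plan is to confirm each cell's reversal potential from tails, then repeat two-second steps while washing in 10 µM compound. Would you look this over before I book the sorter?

Remove the reversal test from your entry criteria. With 60 pA of current, leftover leak shifts tail reversal toward zero, and you would throw away authentic recordings. Repeated long pulses probably cost you cells too, though that evidence is thin.

Use well-buffered, impermeant-ion solutions, with pH 6.2 inside and 7.4 outside. Every 10–15 seconds, leave −80 mV for a two-second ramp spanning −60 to +150 mV. Correct sweeps individually by extrapolating and subtracting a straight line fitted from −60 to −30 mV, provided that region is linear and the channels are closed. Your measurement is the remainder near +145 mV, averaged over three stable sweeps.

Keep steady cells with a clear signal that falls reversibly at bath pH 6.4, 6.2 and 5.7. Back at 7.4, apply your compound and express the plateau as a fraction of baseline, alongside time-matched vehicle. Close with 200 µM ClGBI, which should leave about a quarter.

Altered gating or internal pH can imitate block, so examine steps and reversal in granulocytic cells from the same tumor.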